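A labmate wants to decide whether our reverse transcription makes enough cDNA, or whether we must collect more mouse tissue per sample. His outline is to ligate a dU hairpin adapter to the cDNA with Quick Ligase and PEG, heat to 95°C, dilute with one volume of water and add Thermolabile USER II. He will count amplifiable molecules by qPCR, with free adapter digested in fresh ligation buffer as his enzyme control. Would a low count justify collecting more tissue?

**Review.** No, because his count also depends on opening the hairpin. In that heated, diluted ligation, USER II cuts only about a tenth of the product, for an unknown reason. His free-adapter control will still cut almost completely, so he could blame the cDNA supply for a digestion failure.

He should first ligate a defined-length oligonucleotide under identical conditions. He should test direct USER II, direct USER II plus 1× CutSmart, and column cleanup followed by digestion in CutSmart, each against its own no-enzyme control on a denaturing gel. The fraction opened is 1 − (treated/untreated intensity) of the intact ligated band.

Unless a direct route works, he should dilute 10 µL of ligation with 40 µL of water, purify on an RNA Clean & Concentrator column and elute in 10 µL. Each 5 µL then gets 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II (1 U/µL) for 15 minutes at 37°C. The whole procedure gives about 85% cleavage. He should confirm opening and column recovery at his input, then use the qPCR count to decide about tissue.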